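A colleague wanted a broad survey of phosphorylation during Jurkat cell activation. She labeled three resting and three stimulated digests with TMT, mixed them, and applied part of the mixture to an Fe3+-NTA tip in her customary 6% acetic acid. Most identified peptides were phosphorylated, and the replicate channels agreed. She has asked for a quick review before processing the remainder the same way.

Phosphopeptides bearing TMT can pass through Fe3+-NTA under conditions that retain their unlabeled counterparts, and 6% acetic acid is one such condition. Neither of her quality checks would reveal this. The phosphorylated fraction describes only what reached the eluate, while replicate agreement survives because mixed channels suffer the same loss.

Before committing the remainder, she should take two equal aliquots and load one as before. For the other, both tip equilibration and sample loading should use 0.5% acetic acid in water, at about pH 3. Both tips should then be washed with 1% trifluoroacetic acid in 80% acetonitrile, rinsed with 0.5% acetic acid, and eluted with 200 mM ammonium dihydrogen phosphate. After desalting, she can compare identifications, specificity and shared precursor areas.

She should also dry, desalt and mildly re-enrich each tip's flow-through and washes. Substantial phosphopeptide signal there exposes what the first pass missed. The weaker acid is likely to retain more, but the size of the gain must be measured on her own tips.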